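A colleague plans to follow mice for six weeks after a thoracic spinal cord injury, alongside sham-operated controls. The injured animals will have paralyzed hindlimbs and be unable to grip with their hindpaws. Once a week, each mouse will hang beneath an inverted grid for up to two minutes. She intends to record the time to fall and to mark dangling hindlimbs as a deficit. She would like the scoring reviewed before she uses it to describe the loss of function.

Keep scoring the dangling hindlimbs as a deficit, and keep time to fall as the main measure. The plan suits these animals.

That kind of scoring goes wrong in mice that can still hold the grid with all four paws. At 16 weeks, woozy mice, which have an inherited ataxia and muscle disorder, hang about as long as healthy controls, mostly keeping their hindpaws attached and pausing more. The controls let go with their hindlimbs roughly twenty times as often, probably because they move better. In that comparison latency misses the impairment, and treating releases as failures puts the healthy group last.

Her injured mice cannot grip with their hindpaws at all. Their legs hang because they are paralyzed, so there is no reason to credit the posture as skilled movement. She can run the test in the ordinary way.

1. Use the same grid, height and padded landing area at every session, so that the weeks can be compared.
2. Let each mouse take hold, turn the grid over smoothly, and start the clock once it is inverted.
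3. Stop at the fall or at 120 s, and give all animals the same number of attempts and the same rest.
4. Film the trials and have the coded videos scored without group labels, although the paralysis itself will be visible.
5. Mark a deficit when the hindlimbs hang without being able to grasp the grid. A sham mouse that swings its feet free and takes hold again does not meet that definition.
6. Report latency, the number of mice reaching the cutoff and the hindlimb deficit for each group and week, allowing for repeated measurements of the same animals in the analysis.

The review approves the plan. She should read shorter hangs and dangling, paralyzed hindlimbs as loss of function.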